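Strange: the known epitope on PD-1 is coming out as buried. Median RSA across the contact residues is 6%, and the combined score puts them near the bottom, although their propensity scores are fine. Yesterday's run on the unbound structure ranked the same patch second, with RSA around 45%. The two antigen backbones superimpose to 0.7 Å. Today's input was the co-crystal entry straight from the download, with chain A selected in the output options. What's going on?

Almost certainly, accessibility is being calculated with the antibody still attached. Selecting chain A in the output options probably filters only the report, while the calculation sees every chain in the file. The antibody covers the epitope, so RSA falls and drags down the combined score. That fits the normal propensities and nearly identical backbones.

Save a new coordinate file containing only PD-1, after confirming that it is chain A, and rerun with yesterday's settings. In PyMOL, use "save pd1_only.pdb, chain A and polymer.protein". Median RSA should return to roughly 45%, with the patch back near the top. An exact match is unlikely because side chains and PD-1's flexible loops can shift on binding.

If RSA stays low, check that the program isn't reusing cached results or fetching the full entry by its PDB code. Running the stripped file through FreeSASA gives a quick independent check.

For future runs, use the complex to label contacts and the antibody-free antigen to calculate features. If any training complexes went through today's route, recalculate those and refit, since they would teach the model that epitopes are buried. Keep today's output, too: subtracting its per-residue accessibility from the stripped run gives you the antibody's footprint.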